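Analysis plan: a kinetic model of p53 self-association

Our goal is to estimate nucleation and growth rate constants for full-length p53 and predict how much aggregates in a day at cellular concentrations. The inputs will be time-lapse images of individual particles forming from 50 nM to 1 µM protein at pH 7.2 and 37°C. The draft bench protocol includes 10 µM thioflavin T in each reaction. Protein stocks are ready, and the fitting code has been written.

The dye will be reduced to 1 µM in all reactions before any data are collected for fitting. At 10 µM, thioflavin T can curb the aggregation of dilute p53, so the constants would describe an inhibited reaction and our predictions would run low. No known correction could repair this afterward. At 1 µM, particles remain detectable and assembly is not noticeably affected.

Because no safe ceiling has been established, we will verify this choice at the lowest protein concentration giving measurable aggregates. Reactions grown in 0, 0.5, 1, 5 and 10 µM dye will be brought to one final dye concentration, separating effects on growth from effects on visibility. The lowest level that allows live detection and agrees with the zero-dye control in count, area and intensity will be used throughout.

A pilot lasting up to 72 hours will set the duration. Fluorescence will be calibrated against aggregated concentration, calculated as initial protein minus measured soluble protein. Particles appearing below the solubility limit may be soluble oligomers and will be excluded from the mature-aggregate fit.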